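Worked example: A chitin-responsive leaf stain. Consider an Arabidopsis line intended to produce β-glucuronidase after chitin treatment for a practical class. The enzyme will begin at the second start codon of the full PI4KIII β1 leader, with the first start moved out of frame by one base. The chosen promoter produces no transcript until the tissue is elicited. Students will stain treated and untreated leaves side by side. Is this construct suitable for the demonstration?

Most people would try the one-base frameshift first, and here they would be right.

That design falls short when the message is already present in resting cells. This leader then allows some payload production without elicitor, most plausibly through ribosomes travelling beyond the first start. Such cassettes call for a strong Kozak context at that start and a 15-nucleotide spacer in addition to the frameshift.

In this example, however, the promoter supplies no message before elicitation. Untreated leaves have nothing to translate from either start, so the extra changes would have no background to remove. Once chitin turns transcription on, enzyme production is exactly what the class needs.

Assemble the construct in the ordinary way. Retain the 576-nucleotide leader, insert the single base and fuse the enzyme at the second start. Sequence the join to rule out an added start or a stop in the first start's frame before the enzyme. Stain mock and chitin-treated leaves to choose a responsive line, and use the simple frameshift construct for the class.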